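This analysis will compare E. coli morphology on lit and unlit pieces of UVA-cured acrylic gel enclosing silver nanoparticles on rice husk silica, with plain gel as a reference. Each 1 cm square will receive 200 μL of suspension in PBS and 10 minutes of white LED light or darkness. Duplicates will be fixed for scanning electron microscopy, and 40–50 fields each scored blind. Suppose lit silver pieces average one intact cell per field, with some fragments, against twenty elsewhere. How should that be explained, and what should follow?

Let's ask what could empty those fields. Fixative, rinses and dehydration can all strip bacteria from acrylic. But unlit silver pieces undergo the same handling on the same material and retain twenty cells per field. Preparation alone would have to remove about 95% more of the cells only from lit silver, so general wash-off is a poor explanation. Already damaged cells may detach more readily, though, which limits how literally we can read the count.

The gel could also contribute, since leftover photoinitiator might generate radicals under the lamp. If that, or lamp heating alone, were enough, lit plain gel would lose cells too, and it does not.

Our likeliest explanation is therefore light-dependent damage by the silver composite, with the fragments supporting cell rupture. Reactive oxygen species and enhanced silver release are plausible causes, but images cannot separate them. We should report about 95% fewer intact attached cells, without converting that into a kill percentage. Next we should count viable bacteria from both the droplet and the surface, neutralizing silver at recovery and checking surface temperature. A fall in total survivors would confirm killing, whereas unchanged totals would point to reduced attachment.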